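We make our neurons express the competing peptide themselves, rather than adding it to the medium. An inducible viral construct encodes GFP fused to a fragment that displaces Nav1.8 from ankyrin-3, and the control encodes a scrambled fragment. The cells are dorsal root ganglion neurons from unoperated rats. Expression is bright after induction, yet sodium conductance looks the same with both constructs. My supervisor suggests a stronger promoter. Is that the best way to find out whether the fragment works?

**Best answer:** Keep the promoter for now and change the state of the cells. However the competitor is delivered, it is expected to lower conductance only in sensitized or injured neurons. The likely reason is that protein kinase A moves more Nav1.8 to the membrane, where ankyrin-3 protects it from internalization. Resting cells offer little of that pool to lose, so neither more expression nor more recordings should help much.

Induce both constructs early enough to give 24 hours of expression, at a level that leaves stimulated neurons healthy. Then **put each coverslip in 250 µM 8-Br-cAMP at 37°C for 30 minutes, right before you patch it**. Offset the start times and record for a short, fixed period, because the response may decay. Spend most of your effort on the two stimulated groups, with a smaller unstimulated set for each construct.

Check first that the drug boosts conductance in scrambled controls. This is easiest to see in total sodium current. The approach rests on limited evidence, so that check matters in your expression system.

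For the main measurement, select green cells below 30 µm and alternate constructs on the same day. Use sodium-isolating solutions plus 500 nM tetrodotoxin, and compensate series resistance by 60–80%. Deliver 100 ms pulses from a −70 mV holding potential, covering −60 to +60 mV in 10 mV increments. Convert with Gmax = Imax/(Vtest − Vrev), where Imax is peak current density, Vtest is the voltage producing it, and Vrev is sodium reversal in your solutions. Budget 16 × (SD/difference)² cells per group for one comparison at 80% power, and more for several.

The fragment works if a culture-adjusted confidence interval puts it below stimulated scramble. Abandon it only when sensitization is confirmed and the interval excludes the smallest effect you decided in advance would matter. Repeat anything inconclusive. Your resting groups should still match, and if the fragment lowers those, suspect toxicity or direct block.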